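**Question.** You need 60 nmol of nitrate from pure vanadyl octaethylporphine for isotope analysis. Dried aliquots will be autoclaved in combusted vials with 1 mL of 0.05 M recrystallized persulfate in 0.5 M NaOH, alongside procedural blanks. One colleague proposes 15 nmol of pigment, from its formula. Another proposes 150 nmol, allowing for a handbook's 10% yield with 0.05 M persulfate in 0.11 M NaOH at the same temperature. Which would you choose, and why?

**Model answer.** Nitrogen contamination might seem to favour the larger aliquot, but the oxidant is recrystallized, the glass is combusted, and the blanks will measure what remains.

The real issue is that a correction factor is being moved from one formulation to another. An efficiency belongs to a substance and its reaction conditions together. If the original reaction was held back by an ingredient running short, its efficiency says little about a mixture in which that ingredient is plentiful.

Here the ingredient in question is hydroxide, of which about 0.1 M is consumed as 0.05 M persulfate breaks down. The handbook's reagent ends with almost none, whereas ours retains about 0.4 M. This arithmetic gives grounds to distrust the 10%, although it cannot supply the true yield. If conversion is complete, the larger aliquot contains enough nitrogen for 600 nmol of nitrate, which wastes standard and overshoots the target tenfold.

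It is an empirical fact that persulfate in 0.5 M NaOH recovers nearly all the nitrogen from small, dried aliquots of this compound, with no ultraviolet pretreatment. The poor handbook yield therefore probably reflects too little base, rather than an insoluble or unusually stable pigment.

I would choose 15 nmol, which is the target divided by four nitrogen atoms per molecule. I would make the reagent with 1.35 g of potassium persulfate and 2.0 g of NaOH per 100 mL, autoclave the tightly capped vials for 55 minutes at 120°C, and confirm by chemiluminescence that blank-corrected nitrate is near 60 nmol.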